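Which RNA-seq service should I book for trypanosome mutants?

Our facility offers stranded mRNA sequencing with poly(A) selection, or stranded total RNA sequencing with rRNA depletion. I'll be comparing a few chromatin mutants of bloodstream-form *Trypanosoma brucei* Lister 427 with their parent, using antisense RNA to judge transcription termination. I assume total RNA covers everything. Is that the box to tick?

Tick both. In the strain and stage you're using, each preparation misses something. Removing the modified DNA base J gives antisense peaks near termination sites that appear only with poly(A) selection, so total RNA doesn't cover everything in practice. Removing histone variant H4v gives an almost twofold rise along entire transcription units that appears only with depletion. Either service alone could make an affected mutant look normal.

Grow three cultures of every strain, treat the RNA with DNase, and send part of each sample to each service. Add J-null and H4v-null controls if you can get them.

When the reads arrive, count the strands separately in 5 kb windows, sliding by 1 kb. Antisense is whatever runs against the unit's direction. Scale to reads per million mapped reads, then divide each mutant by the parent prepared the same way. Plot those ratios along the units and score peaks and broad rises separately.

If both profiles are flat, write "no detectable antisense change", since accumulated RNA can't prove that termination is normal. Budget for six libraries per strain.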